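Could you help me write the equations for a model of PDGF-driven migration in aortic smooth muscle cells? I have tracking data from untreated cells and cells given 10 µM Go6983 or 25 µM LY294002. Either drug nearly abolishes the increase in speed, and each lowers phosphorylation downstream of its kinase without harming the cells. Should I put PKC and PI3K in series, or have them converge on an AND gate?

Data like yours arise when both kinases are required, but also when both drugs hit something else. These two reportedly affect L-type calcium channels, which repeats, viability and phosphorylation checks cannot exclude.

Before modelling, test chemically unrelated inhibitors: wortmannin (up to 1 µM, replenished) and an isoform-appropriate PKC pseudosubstrate. If migration survives verified kinase suppression, that original hit was probably off-target. Also titrate nifedipine and diltiazem separately, confirming any block by channel knockdown, and try PMA alone for sufficiency. Include a kinase only when independent perturbations agree. Meanwhile, model an unassigned, drug-sensitive step.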